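What does a control remove besides the thing you meant it to?

In one test-tube reaction, chains of the protein ubiquitin form only when a carrier protein is added. This looks like proof that the carrier delivers ubiquitin, but a variant incapable of carrying it works too, by unknown means. The carrier-free tube lacks the protein's presence as well as its chemistry.

In a luminescence assay for tagged cargo, a buffer blank lacks both the tag and the particles that contain it. Untagged particles can produce light themselves, possibly by feebly activating the detection enzyme, so cargo may be "found" where there is none.

Both controls remove too much, leaving one feature to answer for every difference.

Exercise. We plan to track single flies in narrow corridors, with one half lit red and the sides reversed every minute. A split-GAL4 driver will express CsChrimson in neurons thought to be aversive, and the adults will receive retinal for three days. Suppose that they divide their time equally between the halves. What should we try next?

Solution. The dark half corresponds to the carrier-free tube and the buffer blank, since it lacks light as well as activation. Time spent on each side reflects both. In the biochemical examples the extra contribution creates a result, but here it could erase one, if attraction to light balances aversion. We might then discard a working line.

In quadrant arenas, empty split-GAL4 controls can show just such an attraction, even when empty conventional GAL4 controls show none. Evidence is sparse and the cause unknown, so in corridors this remains a suspicion.

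Before raising the intensity or changing drivers, find out whether equal time really is the baseline. Cross both empty hemidrivers, preferably at matching sites, to the same effector stock. Interleave these flies with fresh experimental ones under identical rearing, retinal and lighting. Give each fly one score, (lit time − dark time)/total time. If controls score reliably higher, the line drives relative avoidance. Conclude that it has no meaningful effect only if the difference's confidence interval fits within a margin set in advance.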